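This method is for locating membrane-associated proteins, such as the dense granule proteins GRA5 and GRA7, by immunofluorescence in maturing Toxoplasma cysts, with Dolichos lectin (DBA) marking the wall.

Keeping detergent in every buffer makes GRA5 appear to leave the cyst periphery with age. In paraformaldehyde-fixed type II cysts induced at high pH in human fibroblasts, continuous 0.01% saponin erases peripheral staining in almost no cysts at days 2 to 3, about a fifth at day 7, and over half at day 10, when matrix puncta are prominent. Triton X-100 erases it in essentially all cysts at days 7 to 10. Identical processing therefore does not make ages comparable.

The loss is a processing artifact, and a brief saponin pulse avoids it. Prolonged detergent probably extracts GRA5, although it could instead impair antibody recognition. The puncta may be displaced protein or a real pool that the pulse cannot reach, so a dark interior after a pulse does not prove absence.

Fix in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. To preserve peripheral GRA5, apply 0.01% saponin once for 10 minutes, then omit detergent from all later buffers.

The pulse allows DBA staining at days 7 to 10 but leaves the wall unstained at days 1 to 3. For these young cysts, treat a parallel coverslip with detergent in 3% fetal bovine serum for 30 minutes at room temperature, and keep that solution throughout staining. Use 0.01% saponin at days 2 to 3. At day 1, use 0.2% Triton, which reveals the wall but weakens peripheral GRA5. One way to find cysts without DBA is to locate them by transmitted light and confirm them with a bradyzoite reporter.

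For other proteins, compare the pulse, continuous saponin and Triton at days 3 and 10, with matched serum and imaging settings, and score peripheral signal blind. Signal lost only with continuous detergent indicates an artifact. If it falls with age even after the pulse, test for real movement with a fluorescent tag and no detergent. With brain cysts, older cysts, other strains or other fixation, include a pulsed coverslip as a cheap precaution.

Continuous saponin is suitable for GRA5 at days 2 to 3, for GRA7 at days 7 to 10, and for other proteins at ages where their signal holds in that comparison. Otherwise, default to the pulse for peripheral localization, with a more strongly permeabilized coverslip alongside for the wall and any possible matrix pool.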